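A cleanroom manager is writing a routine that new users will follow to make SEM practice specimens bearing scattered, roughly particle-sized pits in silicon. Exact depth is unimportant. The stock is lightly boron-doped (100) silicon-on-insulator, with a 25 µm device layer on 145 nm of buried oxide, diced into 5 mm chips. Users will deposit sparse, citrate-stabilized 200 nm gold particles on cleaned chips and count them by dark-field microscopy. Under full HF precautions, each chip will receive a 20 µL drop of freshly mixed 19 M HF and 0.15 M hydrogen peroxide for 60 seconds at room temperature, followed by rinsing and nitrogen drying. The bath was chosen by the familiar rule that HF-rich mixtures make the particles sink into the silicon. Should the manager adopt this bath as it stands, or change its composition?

Before anything can sink, the gold has to stay on the chip. HF strips the native oxide beneath the particles, so some could float away, but gold dried onto silicon generally adheres well enough to start etching, and we only need scattered pits. The citrate is a weakly bound coating that should not block catalysis, and this bath will not appreciably dissolve gold.

Next, peroxide is reduced on the gold, injecting holes into the silicon. Could we run out of it? Our drop holds 3 µmol, vastly more than sparse, submicron pits require. Could the holes spread and make broad craters or porous halos? That becomes a concern when oxidation outruns dissolution, but with over a hundred HF molecules per peroxide, we expect silicon to dissolve mainly at the contact. Light doping also discourages porosity, and bare silicon barely etches in a minute. The openings should therefore stay close to the particle diameter.

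As the particles descend, they could meet the buried oxide. With a very thin device layer, we would worry about the silicon supply under each particle and about HF getting through and undercutting the film. Here we have 25 µm, or 125 particle diameters. Even assuming a generous few micrometers per minute for so little peroxide, we stop far short of the oxide, so the chip should behave like bulk silicon. Some particles may wander or bore deeper than their width, but we don't need a particular depth.

Finally, we rinse and dry. Isolated pits have no slender walls for surface tension to collapse, and any gold left at the bottom does no harm in a practice specimen. Pit numbers may fall below the dark-field counts if particles are lost, but the chips would still serve their purpose.

We can be fairly confident that the familiar rule applies here. The manager should adopt the bath as it stands.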